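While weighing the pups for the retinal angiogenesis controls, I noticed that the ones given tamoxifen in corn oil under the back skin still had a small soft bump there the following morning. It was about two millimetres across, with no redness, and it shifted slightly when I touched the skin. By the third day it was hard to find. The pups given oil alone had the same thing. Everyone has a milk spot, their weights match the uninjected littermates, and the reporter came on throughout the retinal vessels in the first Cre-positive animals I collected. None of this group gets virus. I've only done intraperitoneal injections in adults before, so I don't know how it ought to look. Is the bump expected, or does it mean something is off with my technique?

The bump is expected, and nothing you describe suggests a problem with your technique. Corn oil doesn't mix with tissue fluid, so it sits under the skin as a soft, mobile pocket that takes days to disperse. You wouldn't have seen this with intraperitoneal injections because the oil spreads through the abdomen.

The same bump in the oil-only pups fits with it simply being the vehicle. The milk spots and normal weights show that they're tolerating it, and reporter expression throughout the retinal vessels shows that the tamoxifen is getting in. I'd keep the dose, volume and route as they are.

A few habits help keep the dosing consistent:

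- Bring the oil to room or body temperature and check for crystals, since tamoxifen can come out of solution in the cold.
- Slide the needle a few millimetres under the skin, inject slowly and wait five to ten seconds before withdrawing, which limits leakage.
- If you dose on consecutive days, use a slightly different spot so that oil doesn't escape through the previous hole.
- Blot away any leaked oil and note which pup it came from, in case its recombination turns out to be patchy.
- Keep oil-only pups in separate cages from treated ones where you can, because tamoxifen transferred by leakage and grooming can cause some recombination in controls.

A glance at the site during routine weighing is all the monitoring it needs, and it's fine if a bump occasionally lingers for a week or so. I'd only ask the vet to look if one grew or became red, the skin darkened or broke down, or a pup stopped feeding or gaining weight. Otherwise, carry on with your retina collections as planned.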